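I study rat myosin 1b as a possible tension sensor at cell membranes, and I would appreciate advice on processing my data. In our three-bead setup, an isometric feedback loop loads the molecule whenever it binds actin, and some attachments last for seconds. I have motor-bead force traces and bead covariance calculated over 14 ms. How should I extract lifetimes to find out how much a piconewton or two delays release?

The standard approach is to end each event when covariance recovers and then throw out short events, but that can cut one long attachment into several. With the loop engaged, covariance may recover fully for a few milliseconds while the motor remains bound. For lifetimes of seconds, even one false ending per second would hide much of the tension sensitivity.

Start with your unfiltered detections and ask two questions at every break. Is it shorter than 28 ms, which is two covariance windows? Does motor-bead force stay away from baseline throughout, judged against the mean and noise of long unbound segments close by? Reconnect the two sides only when both answers are yes, since a short break could also be real rebinding.

Afterward, remove events under 28 ms, measure durations and forces, and fit with that cutoff. Take each baseline after the final release, once force has settled.

This behavior is known from cardiac myosin and may not occur with yours. Plot covariance above force, and skip reconnection if you find no brief recoveries under sustained load.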